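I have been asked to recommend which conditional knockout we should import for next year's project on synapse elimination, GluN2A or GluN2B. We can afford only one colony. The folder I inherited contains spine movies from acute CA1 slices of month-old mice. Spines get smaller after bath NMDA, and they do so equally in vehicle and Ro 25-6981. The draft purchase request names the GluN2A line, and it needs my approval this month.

I cannot choose a colony from these movies. Ro 25-6981 lowers current allosterically, but shrinkage runs on agonist binding to GluN2B and survives even a halving of that current. I need competition at the glutamate site. I will repeat the imaging with vehicle or 2 µM conantokin-G, present for 40 minutes beforehand and throughout, then compare baseline-normalized spine fluorescence by animal 50–60 minutes after NMDA. If most shrinkage disappears, I will request the GluN2B line, which can also confirm what this incompletely characterized peptide suggests. The order waits until then.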